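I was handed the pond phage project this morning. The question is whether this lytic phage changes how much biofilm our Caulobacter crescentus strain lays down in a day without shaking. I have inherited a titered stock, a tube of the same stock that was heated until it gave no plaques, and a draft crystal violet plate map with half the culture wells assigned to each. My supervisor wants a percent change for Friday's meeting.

I should add wells that get only medium and calculate every change relative to them. The heated tube is appealing because it matches the lysate, but an absence of plaques tells me nothing about its effect on attachment. If it encourages biofilm, the draft layout will understate any gain from live phage and inflate any loss. If both tubes doubled the biomass, I would report that nothing happened.

So I'll redraw the map in thirds, with 10 µL additions of live stock, heated stock diluted to match, or medium. After subtracting blanks, I'll work out 100 × (treatment mean − medium mean) / medium mean for each stock, keeping independent runs apart. Friday's slide will need both percentages.

I can't presume Caulobacter will respond to heated stock, given how uneven the findings are between labs. Dividing my heated mean by my medium mean will show how far from neutral it is.

I'll also take OD600 before staining. If live wells are less turbid but more purple, I'll look for dead cells and extracellular DNA before doubting the infection.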